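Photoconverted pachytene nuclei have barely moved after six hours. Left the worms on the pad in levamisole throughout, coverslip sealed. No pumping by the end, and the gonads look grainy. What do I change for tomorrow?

Your worms are most likely dying on the pad. Six hours in levamisole under a sealed coverslip leaves them starved and short of oxygen, and grainy gonads fit that. Germline progression depends on feeding and continued ovulation, so it stalls well before the animal dies.

Tomorrow, mount briefly, photoconvert and recover. Use the lowest levamisole concentration that holds them, starting around 0.5 to 1 mM, leave the coverslip unsealed, and aim for under ten to fifteen minutes on the pad. Float the coverslip off with M9, rinse each worm in a fresh drop, and put it on its own seeded plate at 20°C. They should be crawling and pumping within about an hour. Remount only for the final image, using separate animals for each time point.

Expect modest movement even in healthy worms. Nuclei advance roughly one cell row per hour in early prophase but slow as they go, so six hours gives only about three to five rows in mid to late pachytene. Waiting about ten hours makes the shift easier to measure. Take a stack immediately after conversion, note which arm you marked, and count rows from both the end of the transition zone and the bend, since distances change with remounting. Use adults about a day past L4, which still have plenty of sperm to drive ovulation. Marking early pachytene in a few animals and leaving them overnight should give an unmistakable shift, provided the converted protein persists.

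The other plausible cause is damage from the conversion light. Use the unconverted arm as an internal control, and include a few worms mounted and recovered without illumination. If only the converted arm turns grainy, reduce the 405 nm power or exposure until you have just enough red signal. If the unilluminated worms also look sick, check for squashing and try 0.1 micron polystyrene beads on 5 to 10% agarose without levamisole.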